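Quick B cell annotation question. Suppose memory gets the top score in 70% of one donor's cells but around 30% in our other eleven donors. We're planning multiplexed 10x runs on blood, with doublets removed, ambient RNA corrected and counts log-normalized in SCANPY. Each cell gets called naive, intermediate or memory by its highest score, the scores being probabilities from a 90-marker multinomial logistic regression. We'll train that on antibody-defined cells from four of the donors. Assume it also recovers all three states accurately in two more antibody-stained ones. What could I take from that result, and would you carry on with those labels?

Before it is pooled, a B cell from the unusual donor has its own history of collection, waiting and perhaps freezing. Stress during that time could shift some transcripts or favor one subset's survival. That remains a risk for any single specimen, but moving from 30% to 70% through loss alone would require removing about four fifths of the other B cells while sparing memory cells. After pooling, the cell shares its reagents and sequencing with other donors' cells, so a run effect is a poor explanation for one outlier.

In the droplet, it could acquire a second cell or stray RNA, both of which your processing addresses. Its normalized counts then reach the classifier. Taking the highest score would be questionable with separately scaled gene signatures, where one could win simply by running higher. Multinomial probabilities are fitted jointly and sum to one, so comparing them is legitimate. Ninety markers also make the call less dependent on any one transcript dropping out.

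The cell could still be mislabeled if the model had learned donor quirks or routinely absorbed intermediate cells into memory. Accurate recovery of all three antibody-defined states in two donors outside the training set argues against both. A general preference for memory would also tend to raise all twelve donors. Validation cannot guarantee performance on every unusual population, but a high memory fraction alone is weak evidence of failure, since people differ widely with age and immune history.

You could reasonably conclude that this donor's sampled B cells are substantially enriched for the memory phenotype. That would not establish a cause or a larger absolute number of memory cells, because having fewer naive cells gives the same proportion. I would keep the donor in the analysis and carry on with those labels.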